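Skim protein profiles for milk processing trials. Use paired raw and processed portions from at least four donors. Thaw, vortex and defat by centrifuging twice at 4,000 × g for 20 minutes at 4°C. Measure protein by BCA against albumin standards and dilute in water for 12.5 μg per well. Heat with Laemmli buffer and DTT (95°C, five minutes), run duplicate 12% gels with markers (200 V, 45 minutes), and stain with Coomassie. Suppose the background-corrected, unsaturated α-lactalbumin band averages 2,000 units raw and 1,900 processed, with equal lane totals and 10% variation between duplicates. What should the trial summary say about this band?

I first wonder whether defatting treats the two portions alike. Processing can change fat globules and the protein stuck to them, so the discarded cream might differ. But α-lactalbumin is an abundant, soluble whey protein, and a substantial share would have to leave with the fat to matter. That is unlikely, and two cold spins should leave too little fat to distort the lanes.

Next I consider the calibration. Milk proteins respond differently from albumin in BCA, and lactose can contribute colour. Those errors should largely cancel within a donor, and the equal lane totals show that loading did match. Equal loading does mean that I am measuring this band's share of the skim protein.

Could a treatment effect be erased? Boiling with SDS and DTT unfolds both samples and breaks disulfide-linked aggregates, so heat-denatured protein can run at the usual position. That limits claims about native structure, but leaves the abundance comparison intact.

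I would write: "The α-lactalbumin band showed no clear change after processing (1,900 versus 2,000 units at equal protein loading). The 5% difference was within the 10% variation between duplicates. Its relative abundance in skim milk was largely retained, although a small loss cannot be excluded and native structure was not assessed."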